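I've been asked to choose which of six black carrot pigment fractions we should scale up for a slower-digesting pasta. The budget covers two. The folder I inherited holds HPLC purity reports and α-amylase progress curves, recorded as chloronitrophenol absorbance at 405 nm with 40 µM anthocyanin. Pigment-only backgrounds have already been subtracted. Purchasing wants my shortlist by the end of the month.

My shortlist could exclude the best inhibitor, because even purified carrot fractions can exaggerate this color signal despite background subtraction. That isn't seen consistently across labs, so I'll test ours by calorimetry.

I'll give 1 mM substrate one enzyme injection, to 5 nM, and follow the heat to completion, without pigment and with each fraction at 100 and 40 µM. Multiplying baseline-corrected power by starting substrate concentration over total heat gives me rates. If these expose inhibition that the plates missed at 40 µM, I'll choose by heat-derived rates.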